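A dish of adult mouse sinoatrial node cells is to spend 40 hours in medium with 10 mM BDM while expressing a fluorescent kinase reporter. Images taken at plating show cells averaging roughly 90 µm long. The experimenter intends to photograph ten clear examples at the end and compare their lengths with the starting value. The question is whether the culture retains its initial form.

A culture is a mixture of elongated and rounded cells, and cells pass from the first group into the second. Let E and R be their counts. The spindle fraction is p = E / (E + R), so:

Mean length = p × mean spindle length + (1 − p) × mean rounded length.

Choosing clear examples effectively sets p to one. Ten spindles can therefore measure 90 µm however rare spindles have become. Estimating p requires random, wide fields at 0 and 40 hours, with every cell counted. Spindles can also shorten, so trace midlines and state which cells were included. Detached cells vanish from both counts, so track cells per field.

In BDM, expect p and length to fall as they do without an uncoupler, leaving a few fresh-looking cells. Preservation requires holding both quantities, which 20 µM (S)-nitro-blebbistatin does, so use it from plating onward. Blebbistatin at about 6.5 µM holds length while p slips slightly.

These drug effects are empirical, and reports are mixed. Verify them by dividing each isolation among the supplements and an untreated control.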